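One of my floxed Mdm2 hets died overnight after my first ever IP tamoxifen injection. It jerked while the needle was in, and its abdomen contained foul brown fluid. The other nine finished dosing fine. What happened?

The needle almost certainly tore the bowel, probably the caecum, when the mouse jerked, causing faecal peritonitis. With that fluid and nine healthy mice, neither genotype nor tamoxifen is a likely cause. It's a recognised accident, even in practised hands.

Next time, scruff firmly, secure the tail and tilt the head down. Insert a fresh 25 or 26 gauge needle about 5 mm into the mouse's lower right abdomen at 30 degrees. Warm oil flows faster, shortening the restraint. If the mouse struggles, withdraw and start again. Check a few hours later, and call the vet about any that are hunched or cold.

Report the death, watch the others daily for a week, and ask for supervised practice with saline before your next cohort.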